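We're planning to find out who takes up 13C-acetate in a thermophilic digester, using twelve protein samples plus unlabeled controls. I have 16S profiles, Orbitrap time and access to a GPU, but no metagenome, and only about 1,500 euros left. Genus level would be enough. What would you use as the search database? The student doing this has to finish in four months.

I'd spend about 500 to 800 euros on a metagenome and search its predicted proteins. Thermophilic acetate oxidizers are often uncultured and poorly covered by references. Send one or two pooled DNA samples now (leftover 16S extracts will do) for 2 × 150 bp sequencing, about 30 Gb in total, which usually takes three to six weeks.

Assemble with MEGAHIT, predict genes with Prodigal, bin, and classify with GTDB-Tk. Keep unbinned proteins and add contaminants.

Meanwhile, have the student build the pipeline on public digester genomes matching your 16S profiles. That's also your fallback if data haven't arrived by week eight. Casanovo on the GPU can fill gaps, but yields fewer genus assignments. Run it on the controls and filter strictly before searching (start at scores above 0.99), since nearly correct predictions can displace true peptides.

Run the unlabeled controls on the same gradient, since heavily labeled peptides often need their identifications transferred.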